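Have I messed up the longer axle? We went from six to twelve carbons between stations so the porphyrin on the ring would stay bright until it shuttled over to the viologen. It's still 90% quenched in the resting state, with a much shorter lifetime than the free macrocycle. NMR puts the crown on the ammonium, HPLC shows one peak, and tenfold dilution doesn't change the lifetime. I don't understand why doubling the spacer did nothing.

Your axle is probably fine. My best bet is that it folds. A twelve-carbon chain is flexible enough to bring the viologen back against the porphyrin while the crown stays on the ammonium, and attraction between the electron-rich porphyrin and electron-poor viologen encourages this. Even brief approaches during the nanosecond excited-state lifetime can allow electron transfer. The unchanged lifetime on dilution supports quenching within one molecule.

First measure the lifetime of the same ring on an ammonium axle without viologen, using the same solvent and counterion. If that is bright, the viologen is responsible. If it is also quenched, compare its absorption spectrum with the free macrocycle's for porphyrin protonation, and remove any residual acid.

To test for folding, look for viologen signals upfield of those in a porphyrin-free analogue, porphyrin to viologen ROESY contacts, and a broadened or red-shifted Soret band. These indicate a stacked ground state. If they're absent, try a more viscous solvent of similar polarity, which should lengthen the lifetime if the chain has to move to quench. Occasional shuttling is a poor explanation, since a small population at the viologen wouldn't remove 90% of the emission.

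With the compound you have, screen a few solvents and a bulkier counterion to loosen the stack, checking by NMR that the crown stays put. Avoid DMSO and DMF, which weaken its binding to ammonium. Also measure the switched state before giving up on it, because going from 90% to 99% quenched still gives tenfold contrast. It might even get brighter, since the protonated form can be the more tightly folded one, though that is uncertain with a viologen. Confirm switching from the CH₂ signals flanking the ammonium too, because losing porphyrin shielding could move the viologen signals in unexpected directions. Fit the decays with two components if needed, as folded and extended populations may show up separately.

If you do rebuild, use a rigid spacer, since more methylenes will probably just fold again. Aim for roughly 2 nm or more between the chromophores, and keep the link from crown to porphyrin short and stiff. Saturated rods insulate better than conjugated ones, but check on a simple model that your crown can pass over the spacer before committing to the synthesis.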